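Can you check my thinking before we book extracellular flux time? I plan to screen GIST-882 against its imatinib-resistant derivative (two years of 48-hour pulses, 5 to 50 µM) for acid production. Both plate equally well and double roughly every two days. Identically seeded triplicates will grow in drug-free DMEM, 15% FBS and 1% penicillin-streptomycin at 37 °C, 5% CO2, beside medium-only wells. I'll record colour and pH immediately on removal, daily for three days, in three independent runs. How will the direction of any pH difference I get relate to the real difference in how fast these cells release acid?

Let's start with what sets the pH. At fixed CO2, it follows the bicarbonate remaining in the medium, and each proton exported with lactate consumes about one bicarbonate. Colour and pH therefore both report accumulated non-volatile acid. More cells could give us the same signal as faster release per cell, but we have matched seeding, plating and doubling, with no drug present to suppress either line. If their release rates were equal, we would see both lines drift away from the medium-only wells together.

Could we hide a real difference? Standard DMEM contains about 44 mM bicarbonate, so an extra 5 mM of acid lowers pH by only roughly 0.05 units. Sparse cultures may therefore look alike, especially by eye. Buffering shrinks the gap without reversing it, though. CO2 loss on the bench can shift readings by a similar amount, but we are reading immediately, and alternating between the lines keeps that drift from favouring either one.

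We should also ask what we miss. Respiratory CO2 escapes into the incubator, whereas it contributes to acidification in the flux instrument's temporary chamber. To reverse the ranking there, the line releasing less lactic acid would need enough extra respiration to outweigh that deficit. That is conceivable for a narrow gap, but less likely for one large enough to show through this buffer in glucose-fed tumour cells.

So we should expect a reproducible pH difference to point the right way: the line with the lower pH is releasing acid faster, chiefly as lactic acid, with the clearest separation probably on day three. That is a sound basis for booking flux time, where we can measure the rates and separate the respiratory contribution. Finding no pH difference would still leave a modest rate difference possible.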